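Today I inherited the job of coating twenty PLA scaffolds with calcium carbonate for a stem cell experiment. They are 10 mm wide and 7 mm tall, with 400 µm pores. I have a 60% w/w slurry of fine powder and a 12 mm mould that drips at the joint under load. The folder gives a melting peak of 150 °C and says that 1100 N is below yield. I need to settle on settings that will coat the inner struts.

The folder gives a force but no speed, and speed is what I most need to get right. My habit would be 1 mm/min, but then 5 mm of travel takes five minutes, with the joint dripping throughout. The slurry would probably thicken before it got inside, and I would reach 1100 N with nearly bare struts despite the generous pores. At 150 mm/min, the same travel takes two seconds.

So I will add about 1 mL of slurry and drive at 150 mm/min right up to 1100 N, just under 10 MPa, then stop. A spare goes first. If it overshoots, I will reduce the trigger force and leave the speed alone. The packed powder stays on to support the struts during 45 minutes at 155 °C. After cooling, I will sonicate in water for half an hour and dry.

Mass gained over final mass should be roughly 6–8%. The drainage explanation is only a hypothesis, so I will also split a scaffold and look inside. If it is sparsely coated, the actual crosshead speed is my first check.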